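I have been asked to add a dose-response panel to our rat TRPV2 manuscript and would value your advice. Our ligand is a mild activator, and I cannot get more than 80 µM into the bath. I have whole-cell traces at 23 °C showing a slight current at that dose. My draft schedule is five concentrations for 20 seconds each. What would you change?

Traces like yours arise when a feeble agonist runs out of solubility before it opens many channels. Heat activation boosts later responses, yet at 23 °C they may rise for minutes, so 20-second readings would fall short. Give each cell one ligand-free ramp to roughly 60 °C, then maintain 42 °C throughout dosing. Let every ascending dose reach a steady level, subtract the primed warm baseline, and fit an apparent EC50 for those conditions. Experience with this approach is slim, so check in a pilot that your currents really settle.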